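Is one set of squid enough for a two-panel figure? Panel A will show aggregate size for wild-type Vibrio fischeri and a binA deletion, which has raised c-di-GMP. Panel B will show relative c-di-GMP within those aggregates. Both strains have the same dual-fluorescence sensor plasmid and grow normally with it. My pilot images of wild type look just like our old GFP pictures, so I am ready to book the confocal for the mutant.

**Accepted answer:** You need two sets. The binA deletion should drive the sensor harder, which can break up its aggregates in squid even when growth is normal. Your wild-type pilot cannot test that.

Give additional animals each strain marked solely with constitutive GFP, using the same inoculum size and time point. Build panel A entirely from them. Admit a strain to panel B only if its sensor aggregates resemble its GFP aggregates in size, count and compactness. Otherwise, mark its level as unreliable in the host. Nobody has established how widespread this effect is, so yours may pass.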